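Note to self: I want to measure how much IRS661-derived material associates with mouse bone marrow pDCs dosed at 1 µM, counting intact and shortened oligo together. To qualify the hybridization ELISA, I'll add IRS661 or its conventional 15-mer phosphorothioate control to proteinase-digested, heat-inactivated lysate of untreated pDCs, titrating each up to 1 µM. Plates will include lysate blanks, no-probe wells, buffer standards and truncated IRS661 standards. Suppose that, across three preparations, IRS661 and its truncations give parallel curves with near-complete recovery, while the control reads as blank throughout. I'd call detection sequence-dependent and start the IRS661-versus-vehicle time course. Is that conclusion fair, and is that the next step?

A spiked IRS661 molecule lands in lysate whose proteins have already been digested, so little remains to bind its phosphorothioate backbone or cut it. The proteinase has been heated, which should spare the plate's protein reagents. The oligo's next likely partner is itself, since IRS661 is self-complementary and can fold or dimerize while waiting for the probe. That could hinder capture, but usable, parallel curves across three preparations say that enough of it opens, and that it does so comparably in lysate and buffer.

A molecule given to living cells has a longer journey. It sits in medium, sticks to a membrane, enters an endosome and perhaps loses bases from its ends. Surface binding would trouble me if I were claiming internalization, and trimming would trouble me if I were claiming intact inhibitor. I am counting associated material of either kind, though, and the truncations recover well. Very short fragments will eventually escape hybridization, so the measurement extends over the lengths I have qualified. The dosed molecule also goes through digestion and heating, which the spike skipped, but proteinase does not cut DNA, and these oligos tolerate ordinary heat inactivation.

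The control arrives at the plate with the same sticky backbone and is washed away, even at 1 µM. Could it be blank merely because it is shorter? Shortened IRS661 is detected, and fifteen bases are ordinarily enough to hybridize when a complement is present, so sequence is much the better explanation. Lysate blanks address cellular nucleic acids and probe-only background, while no-probe wells address adsorption to the assay plate. None of this shows discrimination against near-identical sequences, but my cultures will contain no other dosed oligo.

That leaves the harvest, where free oligo has to be washed away from the cells. This is routine handling for any association measurement, and further spiking of lysate would teach me nothing about it. Sequence-dependent detection is a fair reading of these results, and I'll start the IRS661-versus-vehicle time course.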